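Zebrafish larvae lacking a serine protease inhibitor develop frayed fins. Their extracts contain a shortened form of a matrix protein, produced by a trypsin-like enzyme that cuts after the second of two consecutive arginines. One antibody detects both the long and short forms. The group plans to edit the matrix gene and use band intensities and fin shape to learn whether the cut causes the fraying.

Substitute glutamine for the mapped P1 arginine alone, the one immediately before the cut. The reason follows from how the bands arise.

Suppose intact protein I is cut with rate constant k, and fragment C is cleared with rate constant d. At steady state, kI = dC, so the band ratio r = C/I equals k/d. If clearance is similar across genotypes, r tracks cutting, and the fraction of excess cutting removed is

S = (r_disease − r_edited) / (r_disease − r_healthy).

Here the edited fish also lack the inhibitor, and all samples share one blot. When S approaches one, mutating the other arginine has almost no excess left to remove. It can still cripple the protein, however, and fins that fail for that reason would look like a failed rescue. Reserve it for substantial residual cleavage.

Nothing in S measures function, and normal abundance, location or dimerization cannot establish it. Compare homozygotes that retain the inhibitor with wild-type, matrix-null and protease-null fish for survival, histology and fin area. Reject an allele resembling the matrix null. One resembling the protease null suggests that ordinary cleavage is necessary. These checks matter because the design rule rests on one mouse protein.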